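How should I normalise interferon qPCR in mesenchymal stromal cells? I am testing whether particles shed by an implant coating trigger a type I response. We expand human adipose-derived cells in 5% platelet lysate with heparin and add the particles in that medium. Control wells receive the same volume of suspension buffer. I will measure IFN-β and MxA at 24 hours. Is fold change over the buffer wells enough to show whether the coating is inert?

Check those buffer wells first, because they may already be stimulated. Platelet lysate can activate type I interferon signalling, even at 2.5%. That could mask a particle response or prime an exaggerated one. The evidence comes from glioblastoma cells and is thin, so test your own cells.

1. Split the culture between lysate and 10% fetal bovine serum (FBS) without heparin. Allow two or three passages as a starting guess.
2. At equal density and your assay timepoint, compare untreated cells in lysate, FBS, and FBS plus heparin, using three independent cultures.
3. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA mRNA. Calculate every 2^(−ΔΔCt) against the FBS control, since normalising each medium to itself erases the difference.
4. Confirm that added interferon raises phospho-STAT1 and MxA, and that transfected poly(I:C) induces IFN-β.

Once the FBS baseline is low and stable, test the particles in one FBS lot. If both media give equally low baselines and similar responses, keeping lysate is reasonable.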